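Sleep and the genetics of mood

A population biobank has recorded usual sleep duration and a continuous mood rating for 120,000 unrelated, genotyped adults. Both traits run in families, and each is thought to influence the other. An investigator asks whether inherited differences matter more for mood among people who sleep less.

A heritable exposure can itself contain a gene-by-outcome interaction. Multiplying an interaction score by reported sleep may therefore predict mood from mood, a bias that survives robust standard errors.

Train three scores in a discovery subset: additive (A) and interaction (I) scores from mood ~ variant + sleep + variant×sleep, and a sleep score (P) from sleep ~ variant. Include covariates throughout. In the remaining participants, standardize these, confirm that P predicts sleep, and test I×P in:

mood ~ A + reported sleep + I + I×P

Then reverse the traits, retrain and retest, correcting for both directions. One significant result favours its direction only if the other test was adequately powered.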